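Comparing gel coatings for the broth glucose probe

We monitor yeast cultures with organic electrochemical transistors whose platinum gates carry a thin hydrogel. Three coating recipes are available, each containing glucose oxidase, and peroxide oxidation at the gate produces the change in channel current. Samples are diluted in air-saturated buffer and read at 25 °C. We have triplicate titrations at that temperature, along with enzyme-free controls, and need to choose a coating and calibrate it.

Compare the coatings at 25 °C in the usual way. Screening at several temperatures matters when a transistor senses aptamer refolding, because that response can vanish or reverse while the target still binds. Here the signal comes from enzymatically produced peroxide. Temperature affects its size, but there is no aptamer fold to invert it.

1. Subtract each device's stable buffer current and divide by that baseline, which reduces differences between transistors.
2. Inspect the enzyme-free controls, because a response there indicates interference or drift.
3. Plot the normalized response against glucose concentration, and fit the range that rises or falls steadily. Exclude the plateau, where concentration cannot be recovered reliably.
4. Choose the coating with the best sensitivity relative to blank noise and good agreement among replicates. A flat coating can be rejected, since it fails under the conditions of use.
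5. Dilute samples into the calibrated range and check a spiked broth sample, because medium components can also react at platinum.
6. Run a fresh standard daily, since enzyme activity declines with age.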